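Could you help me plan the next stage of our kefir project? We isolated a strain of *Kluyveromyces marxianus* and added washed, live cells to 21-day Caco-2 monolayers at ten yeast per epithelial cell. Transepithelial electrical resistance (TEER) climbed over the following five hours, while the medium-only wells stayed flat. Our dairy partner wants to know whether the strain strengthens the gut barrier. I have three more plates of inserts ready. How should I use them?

Use them to measure dye passage. Live yeast, harmless or damaging, tend to raise Caco-2 TEER for about six hours, possibly by accumulating on the surface, even while junctions open. Your rise demonstrates neither tightening nor an intact barrier. The evidence covers only three species, so check how your isolate behaves.

1. Qualify the monolayers by TEER before inoculation.
2. Set up medium controls, your isolate and a harmless comparison yeast, using 0.1 and 10 yeast per cell. A dose-dependent rise with both species suggests a nonspecific effect.
3. Add Lucifer Yellow apically at 1 mg/mL with the yeast. Read basal fluorescence, F, immediately and hourly for at least seven hours (excitation 425 nm, emission 540 nm).
4. Calculate 100 × (treated F(t) − F(0)) / (control F(t) − F(0)). Values reliably below 100 support tightening, and values above it indicate leakage. An early null result is inconclusive.
5. Check cell death, ZO-1 and occludin in parallel wells.

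If flux and proteins agree, base your answer on them, whatever the resistance does.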